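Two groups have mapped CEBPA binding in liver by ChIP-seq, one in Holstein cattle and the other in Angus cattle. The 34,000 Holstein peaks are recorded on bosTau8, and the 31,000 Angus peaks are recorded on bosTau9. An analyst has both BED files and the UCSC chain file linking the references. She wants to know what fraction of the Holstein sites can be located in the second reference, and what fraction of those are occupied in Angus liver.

Use liftOver alone at its default settings, and then overlap the converted peaks with the Angus peaks. This follows from the ways a peak can go unmapped.

A chain file records the matches found by one alignment pipeline. Let d be the fraction of peaks with no usable counterpart in the target reference, and let m be the chance that the pipeline overlooks a counterpart that exists. The expected unmapped fraction is d + (1 − d)m.

Between genomes as diverged as human and mouse, matches are often faint, and finding them depends on anchoring and filtering choices. There m is substantial, and an independent multispecies alignment is needed to recover overlooked regions.

However, bosTau8 and bosTau9 are both cattle assemblies. Corresponding sequence is almost identical and easily found, so m is close to zero and the expression reduces to about d. A second alignment would have little to recover.

If L peaks convert and S of them overlap Angus peaks, report L/34,000 as located and S/L as shared. Record the failures as unconverted between assemblies.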